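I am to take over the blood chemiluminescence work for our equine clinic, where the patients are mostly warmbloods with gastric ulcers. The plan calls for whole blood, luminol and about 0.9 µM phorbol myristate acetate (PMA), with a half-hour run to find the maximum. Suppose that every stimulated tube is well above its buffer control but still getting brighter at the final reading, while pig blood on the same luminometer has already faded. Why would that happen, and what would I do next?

I would be seeing the usual behavior of this assay in such patients. Their blood peaks at around 50–60 minutes, whereas pig blood is reported to peak at 10–15. My last reading would lie on the upslope, so both my maximum and my total would be too low.

I cannot say why it is so late, because the cause has not been established. Horse neutrophils may activate more slowly. It is also possible that this PMA dose is submaximal, or that the warming and handling of the tubes slows things. Fortunately, waiting for the signal to fall works whichever is true.

First, I need fresh heparinized blood, since I cannot reconstruct the rest of a shortened curve. Within 30 minutes of the draw, I will put 10 µl into 90 µl of 10⁻⁴ M luminol and add 10 µl of 10⁻⁵ M PMA. A companion tube gets buffer instead. I regard this as a serviceable recipe that may not be the best one.

Second, I will keep the tubes in the dark at 37.5 °C and read them every 5 minutes, letting the first few run for up to two hours. This is the change that counts, because it lets me see the top of each curve and the decline after it.

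Third, if our conclusions are going to depend on timing, I will do those opening runs on three or four horses and give each an extra tube with tenfold more PMA, keeping the solvent concentration equal. A much earlier peak in that tube would tell me that each dose needs its own recording time. An unchanged peak would not prove that the species is responsible.

Finally, I will set the routine length from my own curves. I will replace the half-hour run with 90 minutes, and lengthen that if my slowest sample has not started down.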